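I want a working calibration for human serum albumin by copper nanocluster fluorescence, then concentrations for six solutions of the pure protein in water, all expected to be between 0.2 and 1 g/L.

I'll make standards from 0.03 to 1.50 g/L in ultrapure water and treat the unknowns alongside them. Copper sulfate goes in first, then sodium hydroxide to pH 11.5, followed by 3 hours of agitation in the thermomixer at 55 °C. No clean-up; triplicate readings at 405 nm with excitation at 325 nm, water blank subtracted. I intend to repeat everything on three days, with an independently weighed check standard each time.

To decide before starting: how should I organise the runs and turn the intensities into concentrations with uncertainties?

Your albumin first binds copper, then unfolds as the alkali arrives, and spends three warm hours reducing the metal and stabilising clusters. Losing its native fold is part of the assay, and standards and unknowns experience the same change. At pH 11.5 it is strongly negatively charged, so aggregation losses should be small.

The reaction can continue while tubes wait, and warm samples generally fluoresce less. A few minutes is little against three hours, however, and equal cooling removes the temperature difference. Copper reagents might also add background that water misses, but a constant contribution is absorbed by the fitted intercept.

Your plan should work. Each day, run fresh standards (say 0.03, 0.10, 0.25, 0.50, 0.75, 1.00 and 1.50 g/L), a reagent-only zero, all six unknowns and the check standard together. Keep addition timing and cooling consistent, and read in mixed order. Average the triplicate readings as one observation, then fit that day's line with a free intercept, inspecting residuals for curvature and weighting if scatter grows with signal. Calculate concentration as (intensity − intercept)/slope. Report each three-day mean with a 95% interval of ±4.30 × SD/√3, which includes daily calibration scatter. Add any shared stock purity or weighing uncertainty in quadrature at the same coverage, and report check-standard recovery alongside.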